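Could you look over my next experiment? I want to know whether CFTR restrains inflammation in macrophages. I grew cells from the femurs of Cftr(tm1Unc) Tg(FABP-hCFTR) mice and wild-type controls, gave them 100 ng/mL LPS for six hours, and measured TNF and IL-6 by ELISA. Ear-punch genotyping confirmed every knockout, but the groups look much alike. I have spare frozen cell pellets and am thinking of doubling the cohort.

Change the donors before adding animals. This strain's human CFTR transgene has an intestinal promoter, yet it is also expressed in macrophages. You are probably comparing two CFTR-expressing groups, which would tend to hide an effect at any sample size.

Start with your pellets. Prepare DNase-treated RNA and run two RT-qPCR assays, one for the disrupted region of mouse Cftr and one for human CFTR. Include wild-type macrophages, CFTR-expressing human epithelial cells, and reactions without reverse transcriptase. A human signal without a mouse signal reveals expression that genotyping cannot see. Follow up with an antibody recognizing both species, ideally beside transgene-free null cells.

Then repeat the stimulation using Cftr-null mice without the transgene and their wild-type littermates, verifying those macrophages in the same way. If intestinal obstruction prevents this, use LysM-Cre deletion with Cre-matched controls and measure deletion efficiency.

For now, describe your cells as lacking mouse Cftr but probably expressing human CFTR. Whether the transgene restores function is unproven, so let the repeat determine your conclusion.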